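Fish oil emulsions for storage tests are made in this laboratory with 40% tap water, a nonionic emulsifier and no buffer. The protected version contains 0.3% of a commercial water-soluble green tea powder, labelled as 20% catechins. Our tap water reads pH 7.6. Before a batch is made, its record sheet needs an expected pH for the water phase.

1. Read the powder's full specification. Catechins are very weak acids, but suppliers may add food acid to stabilise them, so a catechin calculation can come out two or more units too high.
2. Divide dose by water fraction, since the powder dissolves there: 3 g/kg divided by 0.40 gives about 7.5 g/L.
3. Pencil in a pH a little above 4, because modest amounts of acid can exhaust tap water's bicarbonate.
4. Measure that concentration in our water and record the reading, because the estimate rests on one product and brands may differ.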